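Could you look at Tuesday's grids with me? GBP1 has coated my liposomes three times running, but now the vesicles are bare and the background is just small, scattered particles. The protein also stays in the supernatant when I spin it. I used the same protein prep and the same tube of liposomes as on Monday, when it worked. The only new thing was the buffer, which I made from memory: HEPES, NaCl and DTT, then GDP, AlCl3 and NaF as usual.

Your buffer, as listed, is missing magnesium. GBP1 needs it to bind GDP·AlFx and form the open dimers that insert their farnesyl tails into membranes. Without it the protein stays soluble, which would explain the bare vesicles, the small particles and the spin result.

1. Remake the buffer from Monday's written recipe, making sure it contains MgCl2 (usually 5 mM), and check the pH. If you have any of Tuesday's reaction left, adding magnesium may rescue it.

2. Set up three small reactions in Tuesday's buffer, Tuesday's buffer plus 5 mM MgCl2, and the remade buffer. Mix protein and liposomes before activating, and incubate as usual.

3. Repeat your spin or check by negative stain before freezing anything. If magnesium alone restores pelleting or coats, you have your answer and can make grids from that reaction.

If only the remade buffer works, Tuesday's pH or salt was probably off, so discard it. If all three fail, make fresh GDP, AlCl3 and NaF stocks, keeping the fluoride in plastic, and check that you end up with about 300 µM AlCl3 and 10 mM NaF.

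There is little reason to remake the protein or liposomes, since both worked a day earlier. For future runs, freeze aliquots of concentrated buffer with the magnesium already included and add DTT on the day.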